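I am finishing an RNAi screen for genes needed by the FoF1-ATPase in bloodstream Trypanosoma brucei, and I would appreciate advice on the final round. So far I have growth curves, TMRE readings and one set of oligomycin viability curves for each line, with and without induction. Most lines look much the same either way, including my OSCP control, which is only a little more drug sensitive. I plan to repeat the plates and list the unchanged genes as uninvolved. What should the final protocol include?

A quick write-up would clear genes that really do matter. Cells can lose most of this enzyme while growing and staining normally, and oligomycin sensitivity may merely double. Your OSCP control shows how little room that leaves for subtler defects. Switch to carboxyatractyloside, which cuts off the enzyme's ATP at the ADP/ATP carrier and can lower the EC50 by a factor of ten or considerably more.

Start by running the two drugs side by side on OSCP and parental cells, with inducer present and absent. Published support is sparse and may not extend to assembly factors, so let your own shift-to-scatter comparison decide. Do not reject carboxyatractyloside for being weak. Living cells can take millimolar amounts, against 1 µM once permeabilized, so see what you can dissolve and afford.

Give the knockdown around four days to clear existing complexes, using your growth curves and blots to adjust that. Then plate induced beside uninduced cells, giving each its own solvent-only controls. Make a threefold dilution series of nine or ten points from the top dose your pilot suggests. You need that breadth because the curves may lie almost a hundredfold apart.

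Develop with resazurin, fit both curves, and take shift = EC50(uninduced)/EC50(induced). If the highest dose fails to halve uninduced viability, report the shift as greater than that dose divided by the induced EC50. Draw your threshold from replicate parental log ratios.

Treat positives as leads, since trouble with the carrier or mitochondrial ATP supply could look identical. Probe for the carrier, and use blue native blots to look for fewer FoF1 monomers and dimers, with free F1 building up if Fo is affected. Then test ATP-driven polarization in permeabilized cells with safranin O. The shift itself does not tell you how much complex is gone.

Study dying lines directly and early, because near-complete loss abolishes the potential in roughly two days. Revalidate before trying this on insect-stage cells or strains without mitochondrial DNA.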